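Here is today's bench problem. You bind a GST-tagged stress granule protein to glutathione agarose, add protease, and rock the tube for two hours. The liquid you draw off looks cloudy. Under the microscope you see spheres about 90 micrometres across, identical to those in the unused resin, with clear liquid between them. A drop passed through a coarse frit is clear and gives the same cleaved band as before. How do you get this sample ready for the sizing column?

Filter the whole sample through that frit, give it the usual clarifying spin, and load the supernatant. Those spheres are stray agarose beads, and your gel has already placed the protein in the liquid.

When would I stop you? I would if the protein itself had formed droplets, because spinning could then throw it away. Some, like yeast Edc3 and Pat1, condense below one micromolar and ignore salt and glycerol. For those you screen arginine promptly, as day-old droplets need more. Nothing has condensed here, so keep your ordinary buffer.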